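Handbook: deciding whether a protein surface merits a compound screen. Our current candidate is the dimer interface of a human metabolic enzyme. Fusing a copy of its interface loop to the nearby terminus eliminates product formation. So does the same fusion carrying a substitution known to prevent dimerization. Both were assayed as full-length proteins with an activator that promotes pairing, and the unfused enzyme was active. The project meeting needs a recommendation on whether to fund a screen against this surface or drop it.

1. Make a fusion with a scrambled loop before deciding anything. Keep the composition, linker and attachment point, and move the key contact residues out of register. The present data cannot distinguish a specific block from damage caused by fusion, so dropping the target now could discard a useful surface.

2. Treat the point-mutant tail as a weakened competitor. In the dimer, the substitution damages both partners, but the tail faces an intact site and is held next to it. The uncapped fraction is 1/(1 + C/K), with C the effective tail concentration and K its untethered dissociation constant. For an illustrative C of 10 mM, even a K of 1 mM leaves roughly 90% capped.

3. Confirm from the structure that the linker lets the loop reach its site in the native orientation, since the interpretation depends on that geometry.

4. Assay unfused, native-tail and scrambled-tail proteins in replicate at equal concentrations. Use the protein form, activator and buffer intended for the screen, and repeat if any changes. Do not count on the activator to displace a weak tail. Whatever strengthens pairing may also tighten the grip on a tail that mimics the partner.

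5. Advance the surface if the native tail inhibits and the scramble matches unfused enzyme. The inactive point-mutant fusion then suggests residual binding and is no reason to cancel.

6. Defer if the scramble inhibits. Test a second scramble and the linker alone. Full activity in both suggests accidental binding by the first scramble, whereas inhibition by the linker alone points to damage from fusion.

7. State the limits in your recommendation. Support for this control comes from one protein and one scramble, with residual binding inferred, so your own comparison must carry the decision. A specific block shows that the surface matters, without identifying its partner or guaranteeing that a compound can bind there.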